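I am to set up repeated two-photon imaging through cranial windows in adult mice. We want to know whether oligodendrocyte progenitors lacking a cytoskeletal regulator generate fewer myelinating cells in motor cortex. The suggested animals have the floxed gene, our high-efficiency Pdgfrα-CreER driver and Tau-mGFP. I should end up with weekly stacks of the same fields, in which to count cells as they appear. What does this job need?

I should image with the separate, less efficient Pdgfrα-CreERT2 line. Our driver is reportedly progenitor-specific with Rosa26-YFP, but with Tau-mGFP it blankets the cortex in GFP, for reasons nobody has established. I can't follow cells that I can't tell apart.

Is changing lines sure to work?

No. It gives countable cells in stained tissue, but that knowledge comes from one adult colony, and I must check visibility through our windows. Before breeding cohorts, I'll also stain for GFP and PDGFRα at day 7 and the endpoint, looking for distinct lineage cells and nearly blank same-genotype littermates given vehicle.

Deletion will be partial, which could mask a deficit. I'll measure it independently of GFP and check that labeled progenitor fractions match across genotypes. To confirm production, I need efficient-driver mice without Tau-mGFP, drinking 0.2 mg/mL EdU for 24 days from a week after tamoxifen begins. Provided nearly all progenitors are labeled, I'll compare EdU-positive, CC1-positive densities.

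I'll request the 2008 transgenic for the pilot and reserve our driver for EdU.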